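A treatment that removes one thing seldom stops exactly there, and what survives is a poor guide to what was lost.

In antibody staining of Toxoplasma cysts, detergent opens a path for the antibodies. Even a mild one, if present throughout, can also extract a membrane-associated protein from the edge of older cysts. Staining remains inside, so the picture suggests natural relocation.

Similarly, a protease intended to trim only the outside of bacteria can reach internal proteins when the envelope leaks. The customary control protein may persist, perhaps because it is less accessible. Both experiments leave reassuring evidence despite unintended loss.

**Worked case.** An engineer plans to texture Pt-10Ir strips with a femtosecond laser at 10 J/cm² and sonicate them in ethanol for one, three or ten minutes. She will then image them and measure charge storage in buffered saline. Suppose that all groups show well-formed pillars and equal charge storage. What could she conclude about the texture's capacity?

Every specimen passes through the removal step before it is first observed. Where weak parts give way quickly and strong ones endure, short and long treatments will agree. The pillar bodies here resemble the persistent control protein, and their finer projections resemble the extracted one. The plateau therefore describes only the sonicated surface, and may understate what the laser produced.

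Indeed, the first minute can break off structures as large as 5–10 µm, reducing charge storage and capacitance while the pillars still look whole. She should image identical sites before and after cleaning, and add uncleaned and CO₂-snow-cleaned groups of at least three strips. Snow removes pieces up to 2–4 µm, but generally retains more performance with similar stability. After 45 voltammetry cycles, she should rank the stable surfaces by charge storage and capacitance.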